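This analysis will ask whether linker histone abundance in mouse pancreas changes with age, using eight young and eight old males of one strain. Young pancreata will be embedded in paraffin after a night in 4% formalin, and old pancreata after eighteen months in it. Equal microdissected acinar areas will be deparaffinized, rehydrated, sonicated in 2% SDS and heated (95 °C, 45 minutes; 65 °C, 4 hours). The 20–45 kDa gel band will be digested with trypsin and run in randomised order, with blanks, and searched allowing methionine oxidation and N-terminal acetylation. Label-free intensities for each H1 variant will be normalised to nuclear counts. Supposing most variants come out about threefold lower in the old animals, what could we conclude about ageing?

The old tissue will have spent eighteen months in formalin and the young tissue one night, so fixation time is completely confounded with age. This matters especially for H1, which is very rich in lysine, a main target of formaldehyde. Adducts and crosslinks accumulate with prolonged fixation, and heating in SDS reverses them only partly. Crosslinked H1 will stay insoluble or run outside the 20–45 kDa band, while modified lysines will block trypsin and give peptide masses that the search does not allow for. All of these losses lower the signal in the old group, and together they could readily reach threefold. Nuclear counts correct for cell number, not protein recovery, and randomised runs cannot remove a bias already in the samples.

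We could therefore conclude nothing about ageing from this decrease. Normalising to core histones would not rescue it, because proteins differ in their losses. Both ages should be fixed overnight and stored as blocks for similar periods, or collected fresh-frozen, before the comparison is made.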